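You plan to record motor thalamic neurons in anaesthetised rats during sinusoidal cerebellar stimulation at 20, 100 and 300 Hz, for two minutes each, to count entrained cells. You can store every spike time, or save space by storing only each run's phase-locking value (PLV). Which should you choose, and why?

Model answer: PLV merges all spikes into one average, and averages shrink whenever their parts behave differently. In reaction-time experiments, likewise, averaging a whole block probably understates the disruption caused by a new sequence, because people adapt partway through.

Here the parts can actually oppose each other. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, especially near 100 Hz, where it works best. Equal peaks give a PLV near zero, so strong responders would go uncounted.

Store the spike times. At every frequency, plot each cell's phase histogram and compute PLV on both the original and the doubled phases, since doubling aligns opposite peaks. Judge responsiveness from the larger value, using 4.2/√N as a conservative cutoff for N spikes.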